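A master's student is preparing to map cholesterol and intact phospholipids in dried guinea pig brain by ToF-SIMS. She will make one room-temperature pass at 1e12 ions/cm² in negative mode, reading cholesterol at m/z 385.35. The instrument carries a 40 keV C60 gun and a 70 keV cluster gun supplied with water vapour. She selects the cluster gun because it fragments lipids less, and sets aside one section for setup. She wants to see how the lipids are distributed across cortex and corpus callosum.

**Question 1. The usual approach is to pick the gentlest beam, which overlooks how much material is ejected and ionised. When does that cause trouble?**

It causes trouble when reduced fragmentation comes with poor ion production. Large Ar/CO2 clusters carry little energy per unit mass and lack water's ionisation enhancement. In single-pass, positive-mode imaging of dried brain, 70 keV Ar/CO2 gives fewer cholesterol counts at m/z 369 than the more destructive 40 keV C60. Grey matter can almost vanish with Ar/CO2, and in some laboratories it does so with C60 too.

**Question 2. Is there any such reason to change her choice?**

No, there is not. Her gun is supplied with water, so its clusters combine gentle desorption with enhanced ionisation. Water is the preferred beam for m/z 385.35 and for intact lipids, and it shows cholesterol in both grey and white matter. C60's strength in positive mode does not transfer to negative mode, where its grey matter signal is weak. She should go ahead with the gun she selected.

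**Question 3. How should she carry out the measurement?**

She first sets the cluster size from n = beam energy / (target energy per mass × mean constituent mass). A starting target for negative mode is 0.35 eV/u, so n = 70,000 / (0.35 × 18), or about 11,000 water molecules.

That target comes from pure films and limited replication, so she uses her setup section for an ordinary signal check at the planned dose. She measures about five areas in cortex and five in corpus callosum, converts each to yield = counts / (dose × area), and averages by region.

Once she sees cholesterol in both, she images the remaining sections with the same settings. Before describing brightness differences as abundance differences, she compares her callosum-to-cortex ratio with independently measured concentrations.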